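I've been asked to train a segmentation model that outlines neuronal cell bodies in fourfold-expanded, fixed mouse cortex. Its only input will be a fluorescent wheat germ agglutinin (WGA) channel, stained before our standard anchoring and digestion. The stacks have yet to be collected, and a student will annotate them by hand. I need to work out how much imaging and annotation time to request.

Annotation needs visible outlines, and standard anchoring retains WGA signal poorly in expanded mouse brain, however bright the starting stain. Biotinylated WGA, followed by streptavidin acrylamide before gelation and a biotin dye after digestion, gives more signal. Since results vary between labs, I'll first image adjacent sections at matched settings: our stain, that version, and that version without WGA. If ours shows the outlines, I'll keep it. If ours is too dim and the alternative clearly exceeds both it and the control, I'll switch before requesting any annotation time.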